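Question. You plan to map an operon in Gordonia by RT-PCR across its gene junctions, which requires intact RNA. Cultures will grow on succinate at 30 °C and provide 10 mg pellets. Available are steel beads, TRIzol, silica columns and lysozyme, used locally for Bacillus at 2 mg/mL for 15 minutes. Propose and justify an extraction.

Model answer. The listed dose comes from a susceptible target. Such doses can make less sensitive targets appear immune. Similarly, an inhibitor of ribosomal RNA synthesis can seem inactive in glutamine-starved cancer cells, for unknown reasons, until its concentration is raised.

Here the Bacillus recipe would probably release little RNA, wrongly suggesting that Gordonia's waxy envelope rules out lysozyme.

In fact, Gordonia lyses reliably at a high dose. Incubate each pellet in 100 µL of 40 mg/mL lysozyme, without detergent, for one hour at 37 °C. Purify on a silica column, since TRIzol after lysozyme, like steel beads, seldom gives intact RNA. Use DNase and controls lacking reverse transcriptase, because genomic DNA also spans the junctions.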